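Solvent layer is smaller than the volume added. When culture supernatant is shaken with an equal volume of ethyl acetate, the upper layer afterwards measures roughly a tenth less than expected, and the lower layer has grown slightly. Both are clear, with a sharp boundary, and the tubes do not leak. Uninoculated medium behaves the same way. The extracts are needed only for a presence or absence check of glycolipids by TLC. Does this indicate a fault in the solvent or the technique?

No, this is normal, and neither the solvent nor your technique is at fault. Ethyl acetate dissolves in water to about 8 g per 100 mL at room temperature, while only about 3% water dissolves in the solvent. With equal volumes, the upper layer therefore shrinks by something approaching a tenth and the lower layer grows. Seeing the same thing with uninoculated medium confirms that the culture isn't responsible.

It makes no difference to a presence or absence check, so carry on. Take the upper layer, evaporate it, and redissolve the residue in a small volume, around 50 µL of methanol or ethyl acetate per mL of supernatant. Spot a few microlitres beside a known glycolipid and your medium extract, which will reveal any spots that come from the medium itself.

If you expect acidic glycolipids such as rhamnolipids, bring the supernatant to pH 2 to 3 before extracting. They extract poorly at neutral pH, which could give you a false negative.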